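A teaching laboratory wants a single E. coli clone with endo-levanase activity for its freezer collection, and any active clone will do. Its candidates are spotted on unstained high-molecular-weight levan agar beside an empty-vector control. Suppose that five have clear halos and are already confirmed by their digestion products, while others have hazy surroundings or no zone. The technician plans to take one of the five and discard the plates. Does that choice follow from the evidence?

Picking by clearing alone is the customary rule, and its weakness is that it can miss active clones.

1. Enzyme reaching the agar cuts levan into oligosaccharides.
2. The zone containing them can look turbid, as with E. coli expressing BT1760. Partial digestion is the assumed cause, though nothing below depends on that.
3. Ignoring turbidity can therefore shorten the list of positives, which matters when every active clone is wanted.
4. Such omissions cannot invalidate a confirmed positive.
5. This laboratory needs one and holds five.

Testing the hazy spots would change nothing, so the technician should freeze one of the five as planned.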